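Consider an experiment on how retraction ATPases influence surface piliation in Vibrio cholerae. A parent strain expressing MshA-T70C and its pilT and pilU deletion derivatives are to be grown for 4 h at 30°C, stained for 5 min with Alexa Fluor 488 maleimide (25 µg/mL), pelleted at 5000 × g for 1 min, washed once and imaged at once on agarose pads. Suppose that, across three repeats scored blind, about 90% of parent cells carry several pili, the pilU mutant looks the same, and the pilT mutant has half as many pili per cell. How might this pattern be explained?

Losing a retraction motor might be expected to leave more pili outside, so it is worth asking whether your method could reverse the picture. The T70C substitution could affect assembly, but all three strains carry it, and 90% of parent cells make several pili. It would need to cause a substantial defect specifically without PilT, which is unlikely.

Non-retracting pili might also be longer and shear more readily. However, a one-minute spin and a single wash are mild treatment for removing half of them selectively. Without many loose fluorescent fibres in the mutant preparation, I would give that little weight.

The likeliest reading is that PilT really is needed for normal MSHA pilus numbers, while PilU is dispensable here. That fits PilT working on its own and PilU acting as a PilT-dependent accessory motor. PilT could promote MshE-driven extension, directly or by resetting stalled machines. Alternatively, without retraction, pilin could become trapped in fewer, longer fibres. Measure lengths in your existing images: fewer but longer pili would favour pilin sequestration, whereas fewer pili of similar or shorter length would favour an assembly defect. Complementing pilT and checking total MshA would then confirm the gene's role and test for reduced pilin supply.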